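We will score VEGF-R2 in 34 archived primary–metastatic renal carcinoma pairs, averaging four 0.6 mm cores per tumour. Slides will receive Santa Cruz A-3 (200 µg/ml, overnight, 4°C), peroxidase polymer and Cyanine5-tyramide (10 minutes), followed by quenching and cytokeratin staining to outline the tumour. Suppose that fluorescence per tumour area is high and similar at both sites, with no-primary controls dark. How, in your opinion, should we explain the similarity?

Picture an A-3 molecule arriving on your section. At 200 µg/ml, the concentration at which this antibody is normally supplied, it is present at about 1.3 µM, roughly a hundred times a usual working level. It soon fills the accessible VEGF-R2 sites, then has all night to settle on weaker lookalikes and sticky fixed protein. A site with micromolar affinity, almost empty at normal dilution, can now be about half occupied. Washing removes some of this antibody, but molecules held by both arms can persist, and such sites may greatly outnumber the receptor.

Next, the peroxidase polymer finds that antibody wherever it sits and spends ten minutes depositing dye covalently around it. Where enzyme is dense, deposition can approach a plateau, compressing real differences. Your dark no-primary slides argue against endogenous peroxidase, autofluorescence and polymer sticking, but they cannot reveal binding by the primary itself. At this concentration, that binding could easily supply most of the signal.

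The genuine receptor, meanwhile, sits largely on endothelium, in capillaries threaded closely between the tumour cells. Some vascular signal will spill into the cytokeratin mask. This could bias the scores, although it would give a vessel-shaped pattern and is less able to explain brightness throughout the tumour.

I would therefore explain the similarity provisionally as off-target staining with a compressed signal range, and would not conclude that metastases retain the primary's VEGF-R2 level. They might, but this assay would probably look the same either way. Check whether 200 µg/ml describes the stock or the applied solution. If it is applied, titrate down through roughly 0.2 to 4 µg/ml and shorten the tyramide step, using fixed receptor-positive and receptor-negative cell pellets and a concentration-matched isotype control. Then confirm the pattern with an independently validated antibody and CD31 or CD34 co-staining before scoring the 34 pairs.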